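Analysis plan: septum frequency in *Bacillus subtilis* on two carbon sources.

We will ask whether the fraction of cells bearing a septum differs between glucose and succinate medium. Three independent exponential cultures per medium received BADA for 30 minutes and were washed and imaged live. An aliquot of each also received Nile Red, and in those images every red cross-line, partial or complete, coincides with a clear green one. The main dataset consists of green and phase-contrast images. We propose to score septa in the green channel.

Scoring will go ahead in the green channel as proposed.

A wall dye gives misleading counts when it fails to enter or label the structure being counted. This happens in live *Deinococcus radiodurans*, where a half-hour BADA pulse marks the outer wall and leaves growing septa essentially dark. Two sisters can then pass for one cell, and septa must be found with a membrane stain. Our double-stained aliquots show that this failure is absent here. In both media, the septa revealed by Nile Red also carry BADA.

The analysis has six steps.

1. Code the file names so that the scorer does not know the medium, and select fields in phase contrast so that fluorescence does not influence the choice.
2. Subtract the background by the same procedure in all green images. Exclude cells that are out of focus, overlapping or cut by the image border.
3. Fix a rule for chains before scoring. A deeply constricted junction will count as the boundary between two cells, and an unconstricted cross-wall will count as a septum within one cell.
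4. Score a cell as positive if it contains a green transverse band or paired ingrowths. Have a second person score a subset to check that the rule is applied consistently.
5. For each culture, divide the number of positive cells by the total number scored.
6. Plot all six fractions, and report the difference between the two means with a confidence interval. Treat the culture as the replicate, because cells from one flask share their history.

The outcome will describe how common septa are in each medium. It will not by itself give the speed at which they are built. No further staining is needed for this dataset, although a change of species, probe or pulse length would call for a fresh comparison with the membrane stain.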